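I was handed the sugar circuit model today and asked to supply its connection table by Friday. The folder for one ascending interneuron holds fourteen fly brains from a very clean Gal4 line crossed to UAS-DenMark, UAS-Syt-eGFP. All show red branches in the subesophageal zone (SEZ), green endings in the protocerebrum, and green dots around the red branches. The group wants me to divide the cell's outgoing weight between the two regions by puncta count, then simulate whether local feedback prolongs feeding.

A quick count could give my model a feedback loop that the fly does not have. This reporter can stain the SEZ green with unrelated drivers. Any false puncta would both inflate the local weight and shrink the protocerebral share. Fourteen matching brains and a clean driver do not reassure me, since the reporter is common to them all.

The warning rests on a qualitative observation from one laboratory, so I have no correction factor to borrow. I need to measure our stock.

1. Most importantly, I will cross it to flies without Gal4 and process the progeny beside fresh experimental brains, with identical staining and imaging. Leaving out the primary antibody would not expose stray GFP expression.
2. While they develop, I will look through our images of unrelated drivers with this stock for a recurring SEZ pattern.
3. I will obtain a separate membrane map, preferably from single-cell clones, and compare puncta with branches section by section.
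4. In both regions, I will keep only puncta that follow branches and are absent from controls or clearly above their brain-to-brain range at that location. The local share will be accepted SEZ puncta divided by all accepted puncta.
5. If the answer is still unclear, I will use tagged Bruchpilot-short with its own driverless control.

The crosses will not be ready by Friday. My table will therefore list suggested SEZ input and protocerebral output, with the local weight marked as undetermined. I will note that SEZ puncta were seen but were not interpreted, because the reporter can label that region aberrantly.

If the controls turn out blank, I can count normally. If they reproduce the dots, I will label those as background and leave feedback as an untested hypothesis. I will not enter a measured zero, because real terminals could be hidden among them.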